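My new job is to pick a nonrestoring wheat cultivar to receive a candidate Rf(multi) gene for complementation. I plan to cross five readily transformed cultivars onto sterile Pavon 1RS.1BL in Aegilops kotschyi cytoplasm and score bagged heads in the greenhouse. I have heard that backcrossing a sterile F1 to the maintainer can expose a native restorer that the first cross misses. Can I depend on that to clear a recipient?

Without the backcross, I could choose a cultivar that already has a working restorer. Some wheats leave this tester's F1 almost seedless, then give about two seeds per spikelet a generation later from the same lone 1B. If that happened while I was crossing my construct into the tester, I might credit the transgene with native restoration.

The backcross does expose such cases with my cytoplasm, tester and growing conditions. A positive result is enough to disqualify a recipient, even though it leaves allele strength and behavior with other females open. A negative result is less conclusive, as one round might not bring out every restorer.

So I will put maintainer pollen on each sterile F1, identify offspring with one intact 1B opposite 1RS.1BL, and bag them. Sterile, one-copy restorer and normal-cytoplasm controls go on the same bench. Families that remain barren get another backcross, and their parent gets a second tester. I will choose a cultivar that fails to restore throughout, and compare its transgenic descendants with siblings lacking the construct.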